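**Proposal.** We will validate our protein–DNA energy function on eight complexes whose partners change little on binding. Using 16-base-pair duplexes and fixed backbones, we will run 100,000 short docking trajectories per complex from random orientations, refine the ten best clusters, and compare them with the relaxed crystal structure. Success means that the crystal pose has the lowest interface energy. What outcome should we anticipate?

**Review.** This test delivers the correct answer to the bottom of its basin and asks incorrect answers to find their own way. Where individual searches cover little ground, the strongest opposition may never appear, and success becomes likely for reasons unrelated to accuracy.

I would therefore expect the crystal poses to do well, possibly even if the function is wrong. A shifted register or reversed duplex might score better without ever reaching your ten clusters. Random starts on this scale can miss deeper non-native funnels in protein–protein docking. I suspect that carries over to DNA, though I can't say how often.

Please settle it by generating competitors with replica exchange ahead of refinement, because further work on those ten clusters says nothing about unreached basins. Calibrate three temperatures afresh for DNA, spanning mostly bound to mostly unbound with roughly 25% swap acceptance. Run four independent simulations, and refine the non-clashing poses from the two colder levels without preselecting clusters. Redefine success as a provisional pass in which replicas bind and unbind repeatedly, runs populate the same regions, and the crystal basin remains clearly lowest. Count any clearly deeper wrong basin as failure, and everything else as inconclusive.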